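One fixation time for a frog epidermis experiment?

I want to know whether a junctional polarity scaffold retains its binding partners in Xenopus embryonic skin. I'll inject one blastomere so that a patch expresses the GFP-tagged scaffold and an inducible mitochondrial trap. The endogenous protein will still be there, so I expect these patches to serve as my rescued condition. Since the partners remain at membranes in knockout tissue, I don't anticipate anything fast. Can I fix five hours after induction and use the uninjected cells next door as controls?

A late fixation with an internal control is what most people would try, but check the early response before committing. In Drosophila pupal wings, trapping tagged Dishevelled releases Prickle into the cytoplasm despite untagged Dishevelled. The release reaches untargeted cells on the distal side of the clone, though not the proximal side. Nulls don't show it, and after protease cleavage Prickle regains membranes within an hour. If sudden removal works by loosening complexes held through many contacts, your scaffold could be vulnerable too, regardless of how the knockout looks.

Get the tagged protein off junctions quickly, then fix one batch immediately and another an hour later. Stain several partners, and include uninduced, induction-only and trap-without-target embryos. Measure cytoplasmic signal with a fixed-size circle placed clear of membranes, starting inside the patch and stepping outward one cell at a time. Keep each side separate and average each position per embryo.

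If any partner moves within the patch, stop calling that condition rescued. If the cells next door respond, take controls from beyond the affected zone or from separate embryos.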